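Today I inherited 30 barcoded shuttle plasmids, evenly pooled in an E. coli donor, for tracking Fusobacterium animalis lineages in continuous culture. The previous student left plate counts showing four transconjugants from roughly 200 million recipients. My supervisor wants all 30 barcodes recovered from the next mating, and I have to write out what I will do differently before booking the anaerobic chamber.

For 95% confidence I need about 30 × ln(600), or 192, independent transconjugants. At 2 × 10^-8, that means roughly ten billion untreated recipients, so simply repeating the mating will fail. I will scale up, hold the recipients alone in 12% ethanol for 15 minutes, and wash them before adding donor. That may give about four times the efficiency, whereas my instinctive 42°C shock may add nothing. The evidence is slim across strains, so I will first compare survival and total colonies in replicate treated and untreated portions.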